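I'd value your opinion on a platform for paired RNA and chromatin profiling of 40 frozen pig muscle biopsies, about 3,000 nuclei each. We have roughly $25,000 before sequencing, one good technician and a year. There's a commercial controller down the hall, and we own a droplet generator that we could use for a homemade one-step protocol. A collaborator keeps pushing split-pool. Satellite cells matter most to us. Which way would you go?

I'd use the commercial controller and pool biopsies, separating animals afterwards by genotype. At roughly $3,000 per reaction, subject to your quote, 40 individual runs are unaffordable. Six pools of six or seven cost about $18,000, leaving money for isolation and genotyping, although kit sizes matter. Expect nearer 1,500 usable nuclei per biopsy, even with moderate overloading.

That trade is worthwhile if you enrich for satellite cells, which are often only a few percent of muscle nuclei. Even 3,000 unsorted nuclei might contain just 30 to 150. Pilot PAX7 nuclear sorting or PCM1-based myonuclear depletion on spare pig tissue, checking that both RNA and ATAC survive staining. If neither works, plan on comparing satellite chromatin between groups, with limited power.

Split-pool becomes the better choice if 3,000 nuclei each is essential, or if repeated biopsies from few animals prevent genetic pooling. I'd want your collaborator to have it running already and to demonstrate it on your muscle, since repeated washes lose scarce nuclei. I'd skip the homemade droplets, because development could consume your technician's year.

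Genotype every animal first, balance treatments across pools, and separate littermates where possible. Sequence the first pool and count its satellite cells before thawing the rest.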